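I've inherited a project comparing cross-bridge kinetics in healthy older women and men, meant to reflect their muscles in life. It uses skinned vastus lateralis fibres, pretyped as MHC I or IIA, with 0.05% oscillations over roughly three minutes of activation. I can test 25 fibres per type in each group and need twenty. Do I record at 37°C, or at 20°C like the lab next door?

With so few spares, I'm tempted by the supposedly safer setting. But I'd be trusting a threshold without asking what handling produced it, and specimens that fail under rough treatment may be fine under light treatment. The threshold here is the IIA fibre's reputed 15–25°C ceiling, which probably depends on end attachment and length changes. Obeying it could leave me with a group difference that doesn't hold in the body.

Both types can manage three minutes at 37°C with about 5% excluded. Even at 12%, my 25 would leave 22, so I'll record warm.

Those odds come with a procedure. I must glutaraldehyde-fix both ends, clip the fixed regions, and activate first at 15°C. Then I'll relax, reset sarcomeres to 2.65 µm, warm over 1–2 minutes and stick to 0.05%, dropping poor fits and anything that loses over 10% of its tension.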